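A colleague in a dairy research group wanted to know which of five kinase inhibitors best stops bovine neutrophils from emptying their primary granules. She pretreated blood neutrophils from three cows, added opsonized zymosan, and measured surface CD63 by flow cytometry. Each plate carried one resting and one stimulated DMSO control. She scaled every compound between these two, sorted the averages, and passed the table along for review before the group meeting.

The table cannot yet support a ranking of release. CD63 also reaches the surface on other vesicles, so about half the stimulated signal can survive a complete block of myeloperoxidase (MPO) secretion. Because the gap depends on the pathway inhibited, her best compound could look mediocre. Kinase disruption can also lower resting CD63, which her shared control would score as inhibition.

She should repeat the work with resting and stimulated wells for every compound and for DMSO, matching cell numbers and timing. After a cold spin, she should measure supernatant MPO with a bovine ELISA and stain the pellets for CD63 and viability. Toxic compounds must be dropped, since dead cells leak MPO.

For each cow, percent inhibition is 100 × (1 − compound rise / DMSO rise), where each rise is the stimulated value minus its own resting value. She should sort on mean MPO inhibition, list CD63 beside it, and check whether any compound blocks zymosan uptake.

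The evidence for this mismatch is narrow and comes from mouse cells. Her paired readouts will show whether it holds in cattle.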